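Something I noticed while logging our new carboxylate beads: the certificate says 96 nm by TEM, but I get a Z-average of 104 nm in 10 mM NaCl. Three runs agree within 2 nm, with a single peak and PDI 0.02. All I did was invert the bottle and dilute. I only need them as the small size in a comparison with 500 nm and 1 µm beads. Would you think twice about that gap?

No, that gap is normal. DLS measures the hydrodynamic diameter and weights larger particles more heavily, whereas TEM gives a number average of dried beads, so reading 8 nm higher is unsurprising. A single peak, a PDI of 0.02 and repeats within 2 nm indicate a well dispersed sample, so inverting and diluting was enough.

The difference is also negligible beside 500 nm and 1 µm, so go ahead and use them. Log both values with the method and diluent, and use the TEM diameter if you convert mass to particle number or surface area, since using 104 nm would undercount the beads by about 20%.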